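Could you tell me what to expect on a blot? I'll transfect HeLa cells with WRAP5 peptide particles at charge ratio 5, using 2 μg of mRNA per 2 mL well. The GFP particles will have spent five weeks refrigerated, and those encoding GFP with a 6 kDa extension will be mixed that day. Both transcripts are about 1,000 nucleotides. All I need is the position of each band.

Your two preparations differ in age, and mixtures can keep rearranging in the cold, much as a purified protein can drift between single and paired forms in the refrigerator. To mislead you, though, that drift must affect the quantity you read.

It may well happen here. On limited evidence, fresh WRAP5 particles damage membranes at this dose, whereas those stored mixed for 30–90 days are much gentler and still express well. That would confound a comparison of toxicity or band intensity.

But you are reading position, which depends on the encoded protein, and the carrier's age cannot rewrite that. Expect GFP near 27 kDa and the fusion near 33 kDa. Use both preparations as planned, harvest at 24 hours, and run them beside a ladder.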